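A peptide chemist naturally expects a tertiary amine to alter nothing but pH. These bases can nevertheless contain aldehydes, even after distillation, which condense with the peptide's amino end. The original peak shrinks and unfamiliar heavier ones appear.

Likewise, surplus iron in an enzyme assay can leave an isomer where a peroxide product should be, probably by splitting its oxygen–oxygen bond. The mass is unchanged, so the substitution is easily missed. In each case, routine handling manufactures a molecule.

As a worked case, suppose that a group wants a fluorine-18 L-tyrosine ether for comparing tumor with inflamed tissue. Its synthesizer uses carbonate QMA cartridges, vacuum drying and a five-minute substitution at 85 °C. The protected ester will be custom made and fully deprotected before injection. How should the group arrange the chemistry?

Once again, vulnerable material meets a mixture capable of side reactions, so some may emerge altered. Base leaving the resin is an unlisted ingredient, like the aldehyde. Probably by removing the alpha proton, it yields a D enantiomer that hides at the correct mass, like the peroxide's isomer. The scans would then be attributed to an L tracer that was only part of the dose.

Those other problems yield to cleaning up the reagents, but this one responds poorly. Tosylate scarcely improves on hydroxide for an N-Boc methyl ester, and bicarbonate conditioning produces a more basic eluate than water does. Although few precursors are characterized, their design appears decisive. Commission the N-trityl tert-butyl ester, which can give over 99% ee even with hydroxide. Before tosylate elution, use only a 2 mL water rinse, and confirm the product's ee by chiral HPLC validated with a racemate.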